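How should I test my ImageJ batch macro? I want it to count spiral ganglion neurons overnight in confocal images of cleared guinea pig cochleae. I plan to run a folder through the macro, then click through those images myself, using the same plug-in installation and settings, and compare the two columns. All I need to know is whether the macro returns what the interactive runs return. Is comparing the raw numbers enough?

Yes. Extra care is needed when ITCN counts stand for real neuron numbers or come from different downloads. In cleared guinea pig cochleae, the version lacking a threshold setting gives about 1.6 times the manual count on average, whereas the UC Santa Barbara version at 0.1 averages close to it. You are using one installation on identical images, though, and asking only whether the outputs match. Even an inflated count should be reproduced exactly. Subtract one raw column from the other, image by image, and accept the macro if every difference is zero.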